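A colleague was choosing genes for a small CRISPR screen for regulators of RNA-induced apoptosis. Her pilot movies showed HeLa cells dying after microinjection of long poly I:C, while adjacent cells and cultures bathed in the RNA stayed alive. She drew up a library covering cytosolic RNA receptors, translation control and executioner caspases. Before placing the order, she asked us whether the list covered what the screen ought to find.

Ordered as it stands, the library would miss an entire arm of the death pathway, and no later analysis could recover it. Rapid, complete killing of injected HeLa cells needs TRIF and acidified endosomes as well as PKR. Her controls cannot exclude this. Adjacent cells speak only to leakage, and bathed cells survive because cFLIP restrains caspase 8. In injected cells, PKR halts translation, cFLIP decays, and the endosomal signal can kill.

We recommended settling the library's scope as follows.

First, she should inject parental cells and lines lacking PKR, TRIF, both, or MAVS, following each cell between hours 3 and 24. She should expect partial protection without TRIF, full protection in the double knockout, and continued death without MAVS. A single late count could conceal the TRIF effect, both here and in the screen.

Second, she should inject after six hours in 20 µM chloroquine and, in other dishes, 20 mM ammonium chloride. Protection points to endosomes provided that G3BP1/TIAR stress granules still form, indicating active PKR.

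Third, and most important, she should compare each stimulus with the pair. Poly I:C at 5 µg/ml in the medium should give nuclear IRF-3 without granules. Coumermycin at 10 nM activates a gyrase B–PKR fusion in PKR-null cells, with a kinase-dead fusion as control and higher doses to verify that killing levels off. Joint fractional survival below the product of the separate survivals suggests synergy, and deleting TRIF should remove it.

Fourth, she should blot cleaved caspase 8 and both cFLIP isoforms, check that cycloheximide or cFLIP knockdown sensitises bathed cells, and look for partial rescue of paired stimulation by cFLIP overexpression.

Meanwhile, the sensing site remains open, so TLR3, TRIF, cFLIP, caspase 8 and acidification genes belong on her list. TLR3 needs its own knockout because the drugs are nonspecific and the RNA's route to endosomes is unestablished.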